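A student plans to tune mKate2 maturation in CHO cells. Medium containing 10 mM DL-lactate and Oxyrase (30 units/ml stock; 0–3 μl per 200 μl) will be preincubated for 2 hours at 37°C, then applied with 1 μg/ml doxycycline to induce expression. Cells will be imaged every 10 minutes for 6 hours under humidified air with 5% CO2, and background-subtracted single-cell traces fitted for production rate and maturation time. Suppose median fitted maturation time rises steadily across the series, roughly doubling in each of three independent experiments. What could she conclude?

Let's follow the signal. Doxycycline starts transcription, the message is translated, and the folded protein stays dark until oxygen-dependent steps complete its chromophore. Oxyrase uses lactate to consume that oxygen, so protein should wait longer in the dark pool.

Could air simply replace the oxygen? It enters at the surface, but must diffuse through millimetres of scavenging medium to reach the cells. We have about 2 μmol of lactate against roughly 40 nmol of initially dissolved oxygen, leaving considerable reserve for that influx. Sustained depletion is reasonable.

Could low oxygen alter production instead? It may, but making less protein scales the trace down, while slower maturation delays its bend upward, and we fit those separately. Production that faded during imaging would tend to shorten the apparent maturation time. To mimic a doubling, we would need induction itself delayed by roughly an entire maturation time. That isn't strictly excluded, but it is less likely than slowing a reaction that directly requires oxygen.

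She can conclude that Oxyrase reproducibly tunes fitted mKate2 maturation time over about a twofold range, most likely by limiting chromophore oxidation. She should report this against Oxyrase dose, since oxygen was not measured, with the fitted production rates alongside.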